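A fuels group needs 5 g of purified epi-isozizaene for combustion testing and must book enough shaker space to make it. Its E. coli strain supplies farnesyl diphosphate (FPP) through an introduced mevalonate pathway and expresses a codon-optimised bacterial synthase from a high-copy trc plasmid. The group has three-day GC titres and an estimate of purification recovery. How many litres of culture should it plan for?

Volume equals target mass divided by the product of titre and recovery. Titre accumulates at the rate synthase consumes FPP, which cannot exceed active enzyme concentration times turnover number. High-copy trc can leave that ceiling low, while surplus FPP inhibits mevalonate kinase. Scaling today's titre could therefore commit threefold too much space. It follows that synthase should rise relative to supply: express it from T7 in a DE3 host, keeping the upstream pathway moderate. Because some enzymes barely benefit, measure both promoters in that host, then calculate volume from the better titre.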